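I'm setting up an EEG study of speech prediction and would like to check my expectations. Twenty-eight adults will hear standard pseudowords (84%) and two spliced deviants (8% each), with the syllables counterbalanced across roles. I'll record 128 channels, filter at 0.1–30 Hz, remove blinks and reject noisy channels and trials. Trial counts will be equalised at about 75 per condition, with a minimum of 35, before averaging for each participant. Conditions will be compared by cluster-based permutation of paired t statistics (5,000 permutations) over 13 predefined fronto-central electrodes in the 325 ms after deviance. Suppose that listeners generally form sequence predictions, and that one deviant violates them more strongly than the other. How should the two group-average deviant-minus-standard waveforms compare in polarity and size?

A rare syllable that violates a learned auditory sequence normally elicits a mismatch negativity. With a conventional mastoid or average reference, this appears as a negative fronto-central deflection in the deviant-minus-standard waveform, roughly 100 to 250 ms after the deviation begins. Its amplitude generally grows with the strength of the violation. Here the deviants are equally rare and the syllables are counterbalanced, so neither frequency of presentation nor syllable identity should favour one.

A few participants with very large responses could, in principle, create a group difference that most listeners lack. For example, three of 28 people would each need a difference of roughly 9 μV to produce a mean difference of 1 μV on their own. That is implausibly large for this component after artefact rejection. Such values would also inflate the variance in the paired t statistics, making a significant cluster hard to obtain. Since prediction is assumed to be general among listeners, individual variation should affect the size of the average without changing its direction.

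Overlap with a later positivity is another consideration, because a stronger violation may also attract attention and elicit a P3a. To reverse the expected ordering, that positivity would have to arrive early enough to cancel the mismatch peak. It usually emerges at around 250 ms or later, so it is more likely to trim the end of the negativity. A cluster test across time can still detect the earlier difference.

Both group-average difference waveforms should therefore be negative over the fronto-central electrodes, with the more strongly violating deviant producing the larger negativity. As a rough estimate, each might reach 0.5 to 3 μV, with a smaller gap between them. Subtracting the weaker violation's waveform from the stronger one's should give a negative difference, although whether it reaches significance depends on its size relative to the noise.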